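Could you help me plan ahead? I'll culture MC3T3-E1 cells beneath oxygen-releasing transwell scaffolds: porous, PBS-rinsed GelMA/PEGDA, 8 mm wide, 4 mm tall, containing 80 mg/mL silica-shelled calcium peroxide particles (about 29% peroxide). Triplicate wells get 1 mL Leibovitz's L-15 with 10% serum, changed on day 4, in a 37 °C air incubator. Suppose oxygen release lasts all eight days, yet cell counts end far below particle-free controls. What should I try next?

Start with how much peroxide sits over that millilitre. Each scaffold occupies about 0.2 mL, so at roughly half porosity it holds 8 mg of particles, or around 30 µmol of calcium peroxide. Reaction with water can yield up to 30 µmol of hydrogen peroxide, the intermediate on the way to oxygen, and 60 µmol of hydroxide. Spread over eight days, that is several millimolar of each per day in your well.

Much of the peroxide will decompose, and the pyruvate in L-15 will scavenge some, but pyruvate is only about 5 mM and is replenished once. Sustained peroxide at tens to hundreds of micromolar can harm these cells. The base matters too, because L-15 has modest buffering and an air incubator supplies almost no CO2 to neutralise it. Rinsing removes the initial burst, but continued oxygen release means the chemistry is still running. Meanwhile, your controls already have ample oxygen, so there is little benefit to offset any damage.

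Low counts would therefore most likely reflect peroxide and alkalinity. Next, measure both in cell-free scaffold wells at a few hours, day 1 and day 4. Then compare cultures given catalase, extra buffering with HEPES, both or neither, to see which rescues growth. Expect to need a severalfold lower particle load and more medium, changed daily. Once that is tolerated, test for benefit under hypoxia.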